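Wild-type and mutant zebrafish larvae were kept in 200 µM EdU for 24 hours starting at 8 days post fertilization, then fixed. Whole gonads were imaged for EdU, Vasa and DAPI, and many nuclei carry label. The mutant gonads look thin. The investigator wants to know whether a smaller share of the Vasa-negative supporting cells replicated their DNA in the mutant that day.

The ordinary EdU labeling index answers this question, as the origin of the signal shows.

A nucleus becomes labeled when it copies its DNA while the analog is available and incorporates enough to be detected. Labeling therefore reflects replication wherever the cells of interest incorporate EdU well. That condition can fail for zebrafish germ cells at about 8–13 days, which may multiply without labeling and then need phospho-histone H3 staining. Here the cells being measured are Vasa-negative soma, which label readily by immersion. Findings vary among labs, so confirm clear somatic signal in your wild types as you score.

1. Define the population. Outline each gonad by the same anatomical criteria, excluding adjacent gut, whose labeled nuclei would inflate the result.
2. Obtain the denominator. Work through optical sections no more than 5 µm apart and count each DAPI-stained nucleus of a Vasa-negative cell once. Call this total N.
3. Obtain the numerator. Set a threshold using larvae processed without EdU exposure, apply it blind to genotype, and count how many of those N nuclei exceed it. Call this number L.
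4. Correct for gonad size. A thin gonad could have fewer labeled cells simply because it has fewer cells, so calculate the index as 100 × L / N.
5. Compare animals. Cells within a larva share its history, so each larva contributes one value. Report the difference between stage-matched genotypes with a confidence interval.
6. Interpret the exposure. Label accumulates over 24 hours, and a labeled cell that divides leaves two labeled daughters. The index is therefore the percentage of cells at fixation that replicated DNA during the bath or descend from one that did.

A lower index in the mutant would support reduced replication in its supporting cells. The existing images are sufficient for this comparison.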